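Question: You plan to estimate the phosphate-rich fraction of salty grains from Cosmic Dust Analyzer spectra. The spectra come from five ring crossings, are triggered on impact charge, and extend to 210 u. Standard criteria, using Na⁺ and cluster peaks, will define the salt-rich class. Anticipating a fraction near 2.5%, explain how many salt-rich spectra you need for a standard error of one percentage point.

Model answer: A fixed definition selects the sample before counting begins. If one kind of true member lacks a defining feature, it will be underrepresented however large the sample, just as synapses without detectable gephyrin vanish from counts that require that marker.

Phosphate grains lack the usual clusters, so they probably suffer this fate when arriving Na⁺ triggers the recording and its line is lost. That requires ion triggering. These recordings all begin at impact, before Na⁺ arrives, so every subtype retains the line and the whole class is the proper denominator.

The ordinary binomial calculation therefore applies. Rearranging SE = √[p(1−p)/N] gives N = 0.025 × 0.975 / 0.01², or about 244. Use roughly 250 salt-rich spectra, expect about six phosphate-rich ones, and divide the count by the full total.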